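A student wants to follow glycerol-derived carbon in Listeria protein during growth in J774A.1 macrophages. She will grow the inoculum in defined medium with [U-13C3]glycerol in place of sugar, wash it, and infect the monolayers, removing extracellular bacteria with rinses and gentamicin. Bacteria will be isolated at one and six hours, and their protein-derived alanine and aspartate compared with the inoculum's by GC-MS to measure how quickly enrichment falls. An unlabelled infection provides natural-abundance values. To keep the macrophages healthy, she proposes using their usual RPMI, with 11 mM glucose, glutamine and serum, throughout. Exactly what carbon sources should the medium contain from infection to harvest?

This is a chase experiment, since the bacteria arrive labelled and she measures how quickly new, unlabelled protein dilutes that label. Ordinary RPMI should suit it, provided nothing in the medium prevents the fall in enrichment or produces a false one.

The strongest objection is that glucose represses glycerol utilisation in Listeria, and growth on such sugars dampens PrfA activity, which could hinder escape from the vacuole and delay growth. However, the bacteria spend only a short time in the medium, macrophages take them up by phagocytosis, and virulence genes are induced inside the host cell. Listeria routinely grows well in J774A.1 cells fed glucose. Competition with a glycerol tracer doesn't arise either, because her label was incorporated before infection.

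Might enrichment stay high through carryover or recycling? Washing removes free labelled glycerol, and internal pools should be small beside the carbon needed for several doublings. Old protein will retain its label, but that is the very material whose dilution she is following. Host protein in the bacterial isolate could exaggerate the fall, particularly at one hour, though that depends on the isolation and would not be cured by changing carbon sources.

Glucose, glutamine and serum will all contribute unlabelled carbon through the host. She won't be able to say which supplied the new alanine and aspartate, but her question doesn't require that. Removing glucose would stress the macrophages and alter the rate being measured, while adding labelled glycerol would undermine the chase.

I am confident she can proceed as proposed, using the usual RPMI with 11 mM unlabelled glucose, its normal glutamine and other amino acids, and the usual serum from infection to harvest, with no added glycerol and no carbon-13 substrate.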